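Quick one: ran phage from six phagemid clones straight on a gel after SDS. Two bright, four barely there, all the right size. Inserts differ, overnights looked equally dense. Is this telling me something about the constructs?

Possibly, but with one prep of each, my first bet is uneven helper rescue. Cultures infected at different densities, or with some cells having lost the F episome, can give very different yields and still look identical by morning. With M13KO7 in DH12S, yield can track the number of cells initially infected, so a culture that was still thin when helper went in may never catch up. This does not hold in every system, so check by also infecting a bright clone at an OD600 of 0.1 in the repeat below. The correct band size is reassuring, since it argues against large deletions.

Next comes a real insert effect. Inserts that are toxic when expressed, much longer, or strongly repetitive can all reduce yield, so check whether the four weak clones share a feature. If you concentrated the phage first, uneven recovery of PEG pellets is also possible, and running equal volumes of the original supernatants will reveal that.

The quickest way to separate luck from construct is to rescue two or three fresh colonies of each weak clone alongside a bright one. Take them from plates that select for the F episome if your strain allows it, grow each at 37 °C to a measured OD600 of about 0.6, and add the same helper stock at 10 to 20 phage per cell. For M13KO7 or VCSM13, allow an hour before adding kanamycin to 50 µg/mL, then shake well overnight without diluting. Heat equal volumes of supernatant with SDS at about 70 °C for 10 minutes so that all release their DNA equally.

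If the ranking changes or sister colonies disagree, it is the rescue or the colony, and you can simply keep the good producers. If the same four stay faint, suspect the constructs and sequence them, including the f1 origin. For inserts under a lac promoter, grow with 1 to 2% glucose until infection and try the overnight at 30 °C, removing the glucose only if you need display. For repeats, use a recA host such as XL1-Blue.

If you only need some ssDNA from each, scaling up the weak four and concentrating with PEG is often the easiest fix. If these are headed for a pooled selection, normalize by titer first.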